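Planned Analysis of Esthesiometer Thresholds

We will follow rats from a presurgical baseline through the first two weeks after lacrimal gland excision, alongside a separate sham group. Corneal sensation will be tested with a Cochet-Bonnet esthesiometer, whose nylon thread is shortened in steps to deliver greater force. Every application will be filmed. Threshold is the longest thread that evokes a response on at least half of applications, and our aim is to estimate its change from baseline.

Only blinks beginning while the thread presses the cornea will count toward threshold. New blinks immediately after withdrawal will be logged separately. Tear-deficient eyes can miss the press yet blink on release, so accepting either could yield a longer threshold length and suggest heightened sensitivity when pressure responses have declined.

For each length, we will tabulate the percentages of applications with a pressure blink, with only a release blink, and with either. Because this problem is unconfirmed for this instrument, we will recalculate thresholds using either blink and report whether the conclusion changes.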